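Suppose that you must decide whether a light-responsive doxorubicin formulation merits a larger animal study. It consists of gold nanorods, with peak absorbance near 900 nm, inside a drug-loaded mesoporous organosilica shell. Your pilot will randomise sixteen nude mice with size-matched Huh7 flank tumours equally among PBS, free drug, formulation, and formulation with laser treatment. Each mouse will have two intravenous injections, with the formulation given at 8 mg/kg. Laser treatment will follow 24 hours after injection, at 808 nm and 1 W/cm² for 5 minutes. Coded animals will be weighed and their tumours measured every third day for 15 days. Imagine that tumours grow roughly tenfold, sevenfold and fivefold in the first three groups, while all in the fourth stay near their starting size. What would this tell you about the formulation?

The obvious reading is that the formulation slows growth on its own and becomes much more effective when illuminated. Nanorod absorption bands are broad enough for particles peaking near 900 nm to heat at 808 nm.

With no laser-only group, you might ask whether the light could have stopped the tumours by itself. That would require damaging temperatures, roughly the upper forties Celsius for an exposure of only five minutes. Water and haemoglobin absorb weakly at 808 nm, and nude mouse skin and Huh7 tumours have little pigment. At 1 W/cm², such tissue should warm by only several degrees. One or two brief episodes of mild warming would not plausibly turn fivefold growth into a 15-day standstill.

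Four mice per group give only a rough effect size, particularly for the smaller gap between free drug and unlit formulation, but arrest in all four illuminated animals is a large, consistent response under randomised, coded measurement. The straightforward reading holds: the formulation has light-enhanced antitumour activity and merits the larger study.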